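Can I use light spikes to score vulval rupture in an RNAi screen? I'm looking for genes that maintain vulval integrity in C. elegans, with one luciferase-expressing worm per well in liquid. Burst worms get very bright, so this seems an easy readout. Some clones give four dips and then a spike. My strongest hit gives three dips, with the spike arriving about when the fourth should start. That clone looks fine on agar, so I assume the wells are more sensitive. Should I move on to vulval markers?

First find out whether your best hit affects the mouth. Spikes after the last completed molt fit rupture. A spike that takes a dip's place can instead come with a molt in which the pharyngeal cuticle stays stuck, and the worm need not die then. You could end up studying the wrong tissue. Normal growth on agar doesn't exclude this, as the shedding problem can be specific to liquid.

Rerun the clone, halt after the spikes, and pipette out those very worms, noting their wells. Take some with normal traces from the same treatment too. View each head and vulva with Nomarski optics. If old cuticle remains joined through the mouth plug, perhaps with some pharynx dragged out, score a defective fourth molt. If tissue has spilled through the vulva, score rupture. Don't count retained late embryos as a vulval hit, because starving worms also hold their eggs.

The shedding explanation rests on endpoint microscopy in lin-28; lin-46 mutants and may not apply to your knockdown. Let the anatomy decide, and give the culture conditions with your result.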